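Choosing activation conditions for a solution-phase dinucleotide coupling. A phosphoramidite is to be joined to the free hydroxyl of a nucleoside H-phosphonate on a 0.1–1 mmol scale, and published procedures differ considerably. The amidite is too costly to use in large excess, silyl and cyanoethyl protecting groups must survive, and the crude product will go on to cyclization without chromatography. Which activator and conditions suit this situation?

Couple in anhydrous acetonitrile at room temperature with 1.2 to 1.3 equivalents of amidite, after treating the H-phosphonate with dichloroacetic acid and pyridine. The resulting pyridinium dichloroacetate probably serves as activator, which explains why some procedures appear to use none. Keep this treatment even for an already detritylated triethylammonium salt, which may otherwise barely dissolve and couple poorly despite added activator.

Dissolve the H-phosphonate in dichloromethane (12 mL per mmol), then add 10 equivalents of water and 6% dichloroacetic acid in dichloromethane (12 mL per mmol). Secondary TBS ethers normally survive this. After 10 minutes, add 18 equivalents of pyridine and evaporate without washing.

Coevaporate three times with dry acetonitrile, check that the residue dissolves at about 0.4 M, then add the separately dried amidite solution under argon to give about 0.1 M. Dryness matters more than activator choice, since at 0.1 mmol roughly 0.5 mg of water consumes your entire amidite excess. Aim for solvent below 30 ppm water.

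Check an oxidized aliquot by LC-MS after 10 minutes, allowing up to 30 for hindered partners. If coupling stalls with solid present, fix the solubility first. Otherwise take a phosphorus NMR spectrum before adding anything. Amidite remaining near 150 ppm calls for more time or activator, whereas its absence alongside unreacted alcohol calls for more amidite and better drying.

Oxidize with 3 equivalents of tert-butyl hydroperoxide in decane for 30 minutes, since aqueous iodine would also attack the H-phosphonate. Quench with bisulfite, concentrate, and detritylate for 10 minutes with 3% dichloroacetic acid in dichloromethane containing 10 equivalents of water. Quench with pyridine and dry by coevaporation before cyclizing.

A detritylated salt that dissolves freely at 0.1 M may need only 2 equivalents of pyridinium trifluoroacetate, but try both routes on a small scale first. This activator is soluble, easy to dry and mild enough for silyl, cyanoethyl and DMT groups, and its residues are tolerated during cyclization in pyridine.

For a sluggish coupling in a clear, dry solution, try 4,5-dicyanoimidazole or 5-ethylthiotetrazole. Both leave residues that may need removing before cyclization, and the more acidic ethylthiotetrazole risks some DMT loss. Plain tetrazole is slow with ribonucleoside amidites and offers no advantage here.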